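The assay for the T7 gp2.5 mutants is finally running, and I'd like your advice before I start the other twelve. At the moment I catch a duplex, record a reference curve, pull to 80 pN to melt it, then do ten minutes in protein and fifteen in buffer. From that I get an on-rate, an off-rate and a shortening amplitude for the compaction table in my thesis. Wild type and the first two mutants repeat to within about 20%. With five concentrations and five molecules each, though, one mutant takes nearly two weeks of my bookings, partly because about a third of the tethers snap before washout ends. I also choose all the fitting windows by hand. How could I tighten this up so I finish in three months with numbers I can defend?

First check that your amplitude measures compaction. Melted duplex usually retains its slack second strand. If gp2.5 couples the strands, they share the load and shorten without compacting. Compare your shortening with x(80 pN) − x(40 pN) from bare ssDNA's extensible freely jointed chain, about 0.05 nm/nt. A match suggests coupling, and less could be partial coupling.

Then test saturating wild type at the same force and buffer on true ssDNA (tether one strand and digest the other with exonuclease). If most shortening disappears, keep the duplex data for rates only. Build the compaction table from true ssDNA at several forces, since tension suppresses compaction.

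For kinetics, I'd cut to three concentrations and keep five molecules each, aiming for four days per mutant.

1. Reanalyse your existing data using only the low, middle and saturating concentrations. If the rates hold within 20%, switch.
2. Run full washouts only at saturation, provided off-rates so far are independent of concentration. Keep association data from tethers that snap later.
3. Minimise time at 80 pN and use fresh DNA, handled with wide-bore tips, to reduce breakage.
4. Script the fits with windows triggered by channel entry, fix exclusion rules now, and bootstrap errors over molecules.
5. Run wild type weekly and spread each mutant across days.

Reserve the last fortnight for repeats and full titrations of the most interesting mutants. Weak binders will need higher concentrations.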